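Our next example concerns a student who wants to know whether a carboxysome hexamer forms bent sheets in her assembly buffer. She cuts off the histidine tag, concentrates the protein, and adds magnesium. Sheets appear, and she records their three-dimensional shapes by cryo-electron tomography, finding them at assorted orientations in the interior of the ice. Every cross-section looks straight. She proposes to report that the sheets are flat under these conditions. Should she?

Data like hers arise when a thin film of solution is frozen rapidly, photographed at many tilts, and reconstructed as a volume. Each sheet is caught in approximately the shape it had while floating.

Now, tag removal, magnesium and plenty of protein would deserve suspicion in AFM on mica. There, direct adhesion can flatten a weakly associated sheet, and we would keep the histidine tag as a flexible tether at about pH 6.5. But that problem requires a surface to pull on the protein. Her sheets lie within the ice, away from any support, so she has no reason to restore the tag or acidify the buffer.

She should proceed with the ordinary analysis. She traces the middle of each sheet, fits a plane, and looks for systematic departures from it. She uses sheets at several orientations, because tomographic resolution varies with direction. If the departures stay within her tracing uncertainty, she reports flat sheets at that resolution, in that buffer. Her reading is sound.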